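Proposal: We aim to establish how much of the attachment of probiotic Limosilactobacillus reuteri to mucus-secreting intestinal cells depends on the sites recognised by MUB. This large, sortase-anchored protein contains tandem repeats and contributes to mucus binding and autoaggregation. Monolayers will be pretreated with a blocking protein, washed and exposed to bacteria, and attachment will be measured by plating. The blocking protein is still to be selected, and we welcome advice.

Review: The selection should turn on the fact that this adhesin fastens bacteria to one another as well as to the host. If those contacts involve the protein recognising itself, a purified fragment may behave like double-sided tape, concealing the host site while presenting a fresh adhesive face.

Recombinant MUB repeats on the mucus could therefore collect MUB-bearing bacteria, and you would underestimate the contribution of the sites beneath. Plating would confuse things further, as an undispersed clump yields one colony. The staphylococcal adhesin FnBPB gives grounds for concern, since its own domain can leave adherence unchanged and cause clumping without added zinc. Bridging is unconfirmed there, and only a possibility here.

I recommend blocking with a different adhesin, first shown to compete for MUB's mucin sites and not to bind your bacteria. Compare it with buffer, the MUB fragment and a related nonbinding protein at matched molar concentrations. Try 6 µM for 40 minutes as a starting point, expecting to titrate for this system, and include a MUB-negative strain for background.

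Add blinded imaging to obtain both total bacteria and the share in aggregates. Because this organism already clumps, judge that share against buffer. If the MUB fragment increases clumping without lowering totals, immobilise it and offer it both strains. Bridging predicts that it should capture only the MUB-positive one.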